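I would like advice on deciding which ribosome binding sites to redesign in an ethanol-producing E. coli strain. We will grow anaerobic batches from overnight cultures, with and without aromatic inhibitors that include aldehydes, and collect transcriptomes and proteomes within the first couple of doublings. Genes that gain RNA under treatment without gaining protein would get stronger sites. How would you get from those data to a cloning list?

Your rule will pick up frmA and sulfur assimilation genes, whose transcripts rise this early while their proteins are already abundant in both conditions. That need not mean poor translation. A quarter to half of the biomass is still inoculum, and the odds are that the control brought those proteins along.

Save both inocula and measure one or two mismatched proteins in them by a targeted assay. Add a harvest after more than fivefold growth, when RNA and protein agree better, though not for every gene. Then repeat the early comparison, seeding from overnights and from precultures kept growing exponentially for many generations.

If the control overnight is rich in the proteins and exponential seeding removes the mismatch, adopt those precultures and rebuild your list from them.

If the overnight holds little, or the mismatch survives, keep your routine and consult the later harvest. Where protein has caught up, leave the site alone. Where it has not, consider lag and any ratio compression from isobaric labeling. Shortlist only genes whose gaps outlast those checks, and distinguish translation from turnover before cloning.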